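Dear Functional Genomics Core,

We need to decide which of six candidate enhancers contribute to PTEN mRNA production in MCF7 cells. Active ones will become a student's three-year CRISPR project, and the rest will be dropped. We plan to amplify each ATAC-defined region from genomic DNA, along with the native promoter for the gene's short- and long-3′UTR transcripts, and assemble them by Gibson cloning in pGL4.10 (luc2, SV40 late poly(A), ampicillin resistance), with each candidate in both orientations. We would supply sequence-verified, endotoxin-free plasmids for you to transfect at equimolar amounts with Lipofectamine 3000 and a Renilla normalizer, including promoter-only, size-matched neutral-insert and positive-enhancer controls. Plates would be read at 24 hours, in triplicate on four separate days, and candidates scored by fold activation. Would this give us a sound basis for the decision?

Because inactive candidates will be dropped permanently, the main concern is whether a real contributor to PTEN mRNA production could score as negative.

Several familiar explanations are already covered. The native promoter addresses enhancer and promoter compatibility, while MCF7 cells supply the relevant transcription factors. Equimolar transfection and a neutral insert control for plasmid size, and testing both orientations helps distinguish enhancement from a cryptic promoter. Plasmids lack normal chromatin and genomic distance, so some positives may be irrelevant at the locus, but early CRISPR experiments would expose those.

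The reporter's 3′ end is harder to dismiss. Making mRNA requires both transcription and successful cleavage and polyadenylation. PTEN's short and long 3′UTR transcripts arise from alternative poly(A) sites, and enhancers can influence how efficiently such sites are used, plausibly through processing factors loaded at the promoter and carried with the polymerase. An enhancer could therefore increase mature mRNA, or shift its isoforms, by improving cleavage at a weak site while barely changing initiation.

In pGL4.10, the strong SV40 late signal already processes transcripts very efficiently, leaving little room for that effect. Such an enhancer could give a fold activation near one on all four days. A conventional positive enhancer would still work, so nothing in the controls would reveal the omission. Including the promoter shared by both isoforms does not help, because the sequences that distinguish them are absent.

As written, the screen carries a real risk of discarding a relevant enhancer. The blind spot is fairly clear, although whether any of these six falls into it is uncertain. One change is warranted: test the candidates and controls in parallel constructs where the SV40 signal is replaced by PTEN's proximal poly(A) site with its flanking sequences. Score each against the promoter-only construct with the same 3′ end, and retain candidates active in either version, treating activity seen only with the PTEN site as suggestive of an effect on processing.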